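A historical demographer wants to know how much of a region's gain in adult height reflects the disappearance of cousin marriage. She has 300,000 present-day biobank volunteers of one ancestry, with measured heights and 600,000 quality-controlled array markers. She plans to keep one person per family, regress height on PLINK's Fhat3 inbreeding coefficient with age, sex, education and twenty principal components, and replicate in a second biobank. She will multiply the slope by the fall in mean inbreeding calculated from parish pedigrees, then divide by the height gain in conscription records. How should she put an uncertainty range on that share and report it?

The share will probably be small. For illustration, a slope of minus 20 cm per unit of inbreeding and a fall of 0.004 give 0.8 mm, under one percent of a 10 cm gain. Sampling error is easy to propagate, but a narrow interval could surround the wrong slope.

Genotyping error and broad ancestry are minor worries after quality control and twenty principal components. The larger risk is that people with related parents also had different childhoods. Families who married locally may have been poorer or more isolated, while some wealthy families married cousins to keep land. A volunteer's education captures little of this, and a second biobank could reproduce the same bias. Full siblings share that background yet differ in homozygosity by chance, so keeping one person per family discards the best available check.

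The two inbreeding measures also need not share a scale. Among mostly outbred volunteers, much of the variation in Fhat3 reflects chance homozygosity at common markers. Cousin marriage produces long identical segments that also expose rare recessive alleles. The size of the mismatch is uncertain, and studies comparing the two measures have had mixed results, but the fraction of the genome in long runs of homozygosity corresponds more directly to what parish pedigrees predict.

She should therefore use that fraction as the predictor, and restore the siblings to estimate a within-family slope pooled across both biobanks. The 95% interval should come from resampling families, parishes and conscription districts, recomputing the share each time for matching birth cohorts. The sibling result belongs beside the population result, in millimetres and as a percentage, conditional on the pedigrees being adequate and today's slope applying historically. Its interval may well include zero, but its upper limit would still say how much of the gain the decline of cousin marriage could plausibly explain.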